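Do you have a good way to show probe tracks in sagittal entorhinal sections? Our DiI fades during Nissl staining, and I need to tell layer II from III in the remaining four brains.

I'd switch to a fluorescent Nissl stain and an aqueous mountant, so that the track and layers appear in the same section. DiI is lipophilic, and the ethanol and xylene in a cresyl violet protocol dissolve it.

Cut 40 to 50 µm sagittal sections, ideally on a vibratome, and keep every section in order. Stain with NeuroTrace 435/455 or 500/525 at about 1:100 in PBS for 20 to 30 minutes, wash well, and mount in Fluoromount-G or similar. Skip the usual Triton step, since detergent also strips DiI, and stain for longer if the signal is weak. Image within a day or two because the dye spreads. Try this first on a few spare sections away from the track.

Layer II is the narrow band of large, densely packed, brightly stained cells just beneath the sparse layer I. Layer III is broader, with more loosely and evenly spaced medium-sized cells, and ends at the cell-poor lamina dissecans. DAPI is a cheap substitute, though it shows the II/III border less clearly.

If you prefer cresyl violet, photograph the DiI in wet sections first, along with a brightfield or autofluorescence image. Then stain, reimage and register the pairs using vessels and tissue edges in Fiji's BigWarp, which can correct for shrinkage. Taking those first images is good insurance whichever stain you use.

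Where the border remains ambiguous, immunostain adjacent sections for calbindin or reelin to mark layer II, or PCP4 to mark layers III and V. For any animals not yet implanted, CM-DiI is fixable and tolerates permeabilisation better. In the brains you've already stained, you may still be able to trace the track from tissue damage or gliosis.

For the figure, show a low-power overview with DiI in magenta and Nissl in grey, plus an inset with the layer borders marked. Follow the track through neighbouring sections before assigning the tip, since an oblique track can leave a section and appear to end early.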